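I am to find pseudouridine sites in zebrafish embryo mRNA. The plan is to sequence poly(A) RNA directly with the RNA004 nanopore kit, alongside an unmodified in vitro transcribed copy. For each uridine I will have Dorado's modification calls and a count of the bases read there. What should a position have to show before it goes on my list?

Demanding U-to-C errors could cost me real sites. In synthetic RNA, some fully pseudouridylated positions barely miscall on RNA004, yet Dorado recognises them. Labs report different results, so I'll compare both signals with my unmodified copy at several independently established, heavily modified zebrafish sites, each with at least 20 reads. Strong Dorado calls with few Cs mean no mismatch filter. Plentiful Cs count as support, and two weak signals mean running a synthetic standard before believing negatives. I'll build the list from Dorado's modified fraction minus the control's, and strike nothing off just for lacking Cs.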